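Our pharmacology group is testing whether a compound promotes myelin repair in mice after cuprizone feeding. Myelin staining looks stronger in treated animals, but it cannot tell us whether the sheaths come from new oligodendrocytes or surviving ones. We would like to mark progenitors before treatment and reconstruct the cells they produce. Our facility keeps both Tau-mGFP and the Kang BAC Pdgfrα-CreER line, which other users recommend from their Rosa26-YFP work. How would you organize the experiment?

A Cre line that is faithful with one reporter can behave differently with another. Kang crossed to Tau-mGFP can light up much of the CNS, leaving no separate cells to reconstruct, and neither minimal tamoxifen nor sampling at one week is likely to solve that. Bring in the lower-efficiency Rivers Pdgfrα-CreERT2 line for your reconstructions.

This advice rests on sparse evidence, and you will need to validate it after cuprizone. Stain pilot tissue for GFP and PDGFRα at 7 and 30 days after induction, include vehicle and Cre-negative mice, and proceed only if single cells stand out.

A portion of the progenitors will themselves be green, so confirm that this portion is comparable across treatment arms. Then tally PDGFRα-positive progenitors, PDGFRα-negative cells lacking internodes, and internode-bearing oligodendrocytes separately.

Since Rivers samples only part of the pool, corroborate the drug's effect in Kang animals without Tau-mGFP. Start 0.2 mg/mL EdU in their water on day 7, continue for about 24 days, verify near-complete progenitor labeling, and compare the density of EdU and CC1 double-positive cells.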